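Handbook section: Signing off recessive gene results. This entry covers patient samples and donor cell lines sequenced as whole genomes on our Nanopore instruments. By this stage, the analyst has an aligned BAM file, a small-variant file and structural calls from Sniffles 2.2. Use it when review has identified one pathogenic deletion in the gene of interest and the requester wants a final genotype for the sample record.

Reads come from both chromosomes, so depth tracks total copy number, whereas the call file holds only candidates that survived filtering. Uneven coverage can make a real deletion over 50 kb fail while a smaller one passes.

1. Enter "undetermined" for now, because one correct call does not clear the other allele.
2. Always plot binned depth, including a few megabases of each flank, because uncalled events remain visible there. Copy number equals 2 × local depth ÷ diploid baseline.
3. Run Sniffles again with `--long-del-coverage 1.5 --long-dup-coverage 1.1` to recover rejected deletions. Confirm additions with depth and junction reads, as the false-positive rate is unknown.
4. Size large gains from depth or optical maps, because tuning and realignment may yield no call or a grossly oversized one.
5. Phase any pair of variants with reads or optical maps, since dosage cannot show which allele carries each.
6. Sign off a single heterozygous deletion only if the other exons have normal dosage and relaxed and small-variant calls show no credible second variant. Each check covers different lesions.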